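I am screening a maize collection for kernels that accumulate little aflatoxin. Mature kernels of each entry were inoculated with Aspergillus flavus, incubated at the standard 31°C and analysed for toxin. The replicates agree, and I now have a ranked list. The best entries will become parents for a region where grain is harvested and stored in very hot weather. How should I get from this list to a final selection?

Treat your leaders as provisional until they pass a hotter screen. A living kernel's resistance depends on temperature, and at 35°C a line that excelled at 31°C can carry as much aflatoxin as a susceptible one. How often this happens is unknown, so test every finalist.

Run them, with resistant and susceptible checks, at 31°C and 35°C simultaneously, adjusting the upper setting to local records. Keep everything else identical, using at least three replicates in each of two runs. Take each entry's higher mean toxin level, and select those for which it is lowest.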